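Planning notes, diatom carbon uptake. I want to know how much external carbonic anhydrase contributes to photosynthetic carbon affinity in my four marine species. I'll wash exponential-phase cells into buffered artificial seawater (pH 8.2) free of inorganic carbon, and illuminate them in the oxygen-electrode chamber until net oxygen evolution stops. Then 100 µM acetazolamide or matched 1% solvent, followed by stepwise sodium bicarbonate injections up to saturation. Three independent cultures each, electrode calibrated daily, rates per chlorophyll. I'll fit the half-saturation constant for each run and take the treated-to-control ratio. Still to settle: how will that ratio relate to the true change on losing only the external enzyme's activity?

Let's first compare the dose with its targets. At 100 µM, acetazolamide is roughly a hundred to ten thousand times above typical inhibition constants and far exceeds the amount of enzyme, so external inhibition should be fast and nearly complete. Could it also impair photosynthesis inside? It is polar, mostly ionised at pH 8.2, and enters cells slowly, so substantial inhibition of internal carbonic anhydrase, photosystems or the Calvin cycle is unlikely during a short run. Our saturating additions provide a check, because direct damage to photosynthesis should lower the maximum rate.

Now we set carbon supply beside demand. At roughly 1 µg chlorophyll per ml, cells might consume 2–3 µM carbon per minute. That is modest against half-saturation constants of tens to hundreds of micromolar if we read promptly, although a tenfold denser suspension would need correction for consumption. Uncatalysed conversion supplies only about 1–2 µM CO2 per minute from 100 µM bicarbonate. Treated cells that rely on CO2 can therefore become supply-limited, especially when dense. That is a real consequence of losing the enzyme, but it means we should keep density low and matched across species.

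We should expect the ratio to approximate the true change from losing external activity under these chamber conditions. It will be above one where the enzyme supports affinity, and near one where it is absent or bicarbonate transport compensates. With maximum rates preserved, we can report it as the fold increase in half-saturation constant, stating the pH and cell density.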